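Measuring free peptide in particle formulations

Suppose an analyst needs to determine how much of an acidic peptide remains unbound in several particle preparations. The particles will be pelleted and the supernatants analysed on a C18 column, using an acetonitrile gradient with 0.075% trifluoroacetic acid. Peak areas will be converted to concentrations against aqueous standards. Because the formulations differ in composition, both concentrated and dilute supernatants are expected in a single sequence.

The calculation assumes that each peak comes only from the vial just injected. For one peptide, 33 residues long with a pI near 4, concentrated injections reportedly contribute to the next run, most visibly when they contain little or no protamine. Raising the final acetonitrile level from 66.5% to 98% reportedly leaves the problem in place. The essential precaution is therefore to run blanks after concentrated injections. Other peptides, columns and instruments may behave differently, so test the setup as follows.

1. Work without protamine at first, because it may coat the system. Obtain a clean blank.
2. Inject the highest standard, a water blank and then a blank containing only 75 µg/mL protamine. The last could dislodge peptide that water misses.
3. When both blanks run clean, repeat the series with 75 µg/mL protamine in the standard.
4. Adopt the spike if it reduces evident carry-over to a negligible level or increases the standard's area, provided that mixtures are clear and peaks are resolved.
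5. Separate the particles before spiking. One serviceable preparation is two 2-hour spins at 20,817 g and 4 °C, with the supernatant transferred between spins.
6. If adopting the spike, add 75 µg/mL protamine to every standard and separated supernatant, and confirm recovery in one real sample.
7. Inspect the vials for cloudiness. Protamine forms particles with free oligonucleotide even at roughly one-fifth of the oligonucleotide's mass.

This recipe is practical, but it has not been shown to abolish carry-over or to surpass other remedies. Supernatants that already contain protamine will also hold more in total than the standards.

Let step 4 decide the routine. If the spike passes, use it throughout. If it fails, omit it, try needle washes for any carry-over and repeat blanks until they are clean before injecting the next supernatant.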